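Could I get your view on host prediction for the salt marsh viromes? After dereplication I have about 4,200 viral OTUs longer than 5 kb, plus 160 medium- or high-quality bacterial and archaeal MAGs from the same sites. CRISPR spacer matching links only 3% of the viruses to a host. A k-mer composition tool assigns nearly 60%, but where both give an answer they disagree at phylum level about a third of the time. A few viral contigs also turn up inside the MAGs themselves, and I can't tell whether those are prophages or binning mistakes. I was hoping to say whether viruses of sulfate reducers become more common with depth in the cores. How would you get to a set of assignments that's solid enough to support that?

I would build a small, conservative set and use the k-mer calls only as corroboration. A 3% CRISPR yield is normal for sediments.

1. Identify sulfate reducers by reductive dsrAB, supported by dsrD, aprAB and sat. Taxonomy alone misleads, and sulfur oxidizers carry reverse dsrAB.
2. Check the binned viral contigs with geNomad and CheckV. Accept prophages with host flanks matching the MAG and reads spanning the junction. Leave wholly viral contigs unassigned without other evidence.
3. Expand spacer matching to public databases and unbinned contigs with reliable taxonomy, allowing at most one mismatch across the spacer.
4. Run iPHoP at a score of at least 90, adding your MAGs after removing the doubtful viral contigs.
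5. Treat spacers and verified prophages as tier one and iPHoP as tier two, dropping conflicts. Count a predicted genus or family only if its members consistently reduce sulfate.

Map reads at 95% identity and 75% breadth, then model these viruses' summed relative abundance against depth, with core as a random effect. Report the assigned fraction at each depth, since better MAG recovery downcore can create a trend, and check whether the viruses simply track host abundance.

The claim is solid if both tiers agree and it survives removing the most abundant vOTUs. If tier one is too sparse, present it as a trend in predicted hosts.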